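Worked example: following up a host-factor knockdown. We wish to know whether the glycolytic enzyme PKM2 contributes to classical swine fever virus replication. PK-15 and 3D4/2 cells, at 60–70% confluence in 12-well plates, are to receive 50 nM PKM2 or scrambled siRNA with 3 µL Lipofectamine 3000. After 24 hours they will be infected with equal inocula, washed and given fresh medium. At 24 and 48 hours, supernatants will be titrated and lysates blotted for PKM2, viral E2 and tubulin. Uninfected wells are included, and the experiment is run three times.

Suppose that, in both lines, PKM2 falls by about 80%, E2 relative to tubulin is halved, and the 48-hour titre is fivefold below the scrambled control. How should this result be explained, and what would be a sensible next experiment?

The knockdown is substantial, and two different measures of infection fall together in two cell lines. The first alternative to consider is that losing a glycolytic enzyme leaves fewer or sicker cells to make virus. Cell loss alone would have to reach about 80% to explain a fivefold lower titre, which would be obvious in the monolayers and lysate yields. It also would not by itself halve E2 relative to tubulin. A partial, transient knockdown in rich medium is more likely to slow growth modestly than to cause such damage, and the scrambled control receives the same lipid exposure. Poorer cell condition could contribute, but is unlikely to account for the result.

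An off-target effect of the siRNA is the other possibility, since both lines receive the same sequence. It would have to suppress an unrelated factor or trigger an antiviral response strongly enough to reproduce the phenotype in both. That is a reason for routine confirmation, but nothing in the observations favours it over the measured loss of PKM2.

The difference between a twofold fall in E2 and a fivefold fall in titre needs no special explanation. One is a semiquantitative measure of protein in cells, while the other reflects infectious particles accumulated over several rounds of infection. It does not establish a separate defect in assembly or release.

The best reading is that PKM2 supports efficient classical swine fever virus replication in these cells, plausibly through energy and biosynthetic supply, although the mechanism and affected stage remain open. A sensible next experiment is to repeat the knockdown with a second siRNA and rescue it with siRNA-resistant PKM2, measuring E2, viral RNA and titre, with viable cell counts alongside. Recovery with wild-type PKM2 would confirm specificity. Including a catalytically impaired version, with lactate and ATP measurements, would then indicate whether the virus depends on its glycolytic activity.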